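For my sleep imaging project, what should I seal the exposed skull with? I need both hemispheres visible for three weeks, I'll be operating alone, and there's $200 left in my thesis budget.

Assuming these are mice, seal it with Norland Optical Adhesive 61 (NOA61) under a coverslip. It stays liquid until UV-cured, giving you time to remove bubbles when working alone, whereas cyanoacrylate and dental cements can set with permanent blind patches. Expect roughly $100 to $150 for materials and a small UV lamp, less if you can borrow one. Results vary between labs, so check that vessels stay visible across your first window before doing the rest.

1. Lay everything out before induction, including the head plate, so your hands are free to monitor the animal. Use your approved anesthesia and analgesia, with eye ointment and a heating pad.
2. Remove the scalp over both hemispheres and clear all the periosteum. Stop any bleeding and dry the bone, since trapped blood obscures the view and moisture weakens the bond. Skip chemical clearing: EDTA adds little, and urea/detergent can cloud the window within weeks.
3. Secure the skin edges with tissue adhesive to keep fluid from creeping underneath.
4. Cement the head plate behind lambda, lightly roughening the bone there, and let it set fully. If you need EEG and EMG for sleep scoring, place the electrodes outside the field before cementing.
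5. Put a little NOA61 in the center, lower a coverslip cut to fit, and fill from the edges.
6. Remove every bubble, shield the eyes and cure until solid, usually 2 to 5 minutes. Test your lamp on a spare drop first, and avoid prolonged curing, which generates heat.
7. Allow about a week for recovery, then habituate gradually. Mice can take a week or two to sleep reliably while head-fixed, so add that to your schedule. Check clarity weekly, since mild clouding can start after two weeks and durability beyond four is uncertain.

If you can't get NOA61, use borrowed clear C&B Metabond under a cut coverslip. It bonds strongly and gives a flat, scratch-resistant surface, but a new kit would exceed your budget. Thin cyanoacrylate is the quickest option (10 to 15 minutes, without accelerator, which can turn it white), though it scuffs unless topped with clear acrylic and nail polish.

Between sessions, cover the window with removable silicone. If the surface turns hazy, clean the glass, or buff an acrylic cap and add fresh nail polish.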